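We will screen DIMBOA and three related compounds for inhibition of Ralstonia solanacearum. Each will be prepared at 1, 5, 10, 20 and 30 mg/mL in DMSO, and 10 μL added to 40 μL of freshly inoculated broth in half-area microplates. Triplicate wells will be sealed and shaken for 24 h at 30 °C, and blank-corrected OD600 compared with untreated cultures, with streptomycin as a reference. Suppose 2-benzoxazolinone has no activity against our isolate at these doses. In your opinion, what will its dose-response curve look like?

The starting point is what each well contains. Adding 10 μL of stock to 40 μL of culture gives final compound concentrations of 0.2, 1, 2, 4 and 6 mg/mL, and every treated well contains 20% DMSO by volume. The untreated cultures contain none, so any solvent effect will be credited to the compound.

That effect should be large. Many Gram-negative bacteria tolerate about 1–2% DMSO, slow noticeably at around 5%, and grow poorly or not at all at 10–15% and above. Ralstonia solanacearum would need exceptional solvent tolerance to grow normally at 20%, and the exposure lasts the full 24 hours in sealed wells. Streptomycin would confirm that inhibition can be detected but would not expose this problem.

A smaller risk is that 2-benzoxazolinone precipitates at the highest doses and scatters light. This could raise OD600 and resemble partial recovery of growth, unless the blanks contain matching compound concentrations. It might distort the top of the curve, but would not restore actual growth.

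The likeliest curve is therefore flat at complete or nearly complete apparent inhibition, with OD600 close to the blank at all five doses. Inactive 2-benzoxazolinone would appear to have an MIC at or below 0.2 mg/mL, and DIMBOA and the other compounds would probably look much the same.

The screen needs a final DMSO concentration of about 1%, or up to 2% if the isolate is shown to tolerate it, with inhibition calculated against a matching solvent control. A 30 mg/mL stock at 1% delivers only 0.3 mg/mL, so higher doses require stronger stocks or direct dissolution in broth, as solubility permits. Adding a 20% DMSO control alone would reveal the artefact but leave almost no growth against which to measure activity.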